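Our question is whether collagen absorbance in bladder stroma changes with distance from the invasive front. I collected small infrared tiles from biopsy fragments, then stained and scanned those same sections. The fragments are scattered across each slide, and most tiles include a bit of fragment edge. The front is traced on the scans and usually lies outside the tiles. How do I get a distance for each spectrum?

Data like these come from two instruments viewing one section in unrelated coordinates, so every distance rests on locating the tile. Scattered fragments offer many windows that mix tissue and glass. Ordinary mutual information (MI) can prefer these to the real site, because stroma falling on glass counts as agreement even if glass is classed separately.

Mask the background on both sides. Use a threshold on raw integrated absorbance for the tiles, as scattering correction hides emptiness. For the scans, remove the glass color in optical density space and flag what is nearly white. With pixel sizes matched, form eight spectral and ten stain clusters from the foreground by k-means.

Rank placements by restricted mutual information, which gently penalizes only tissue–background pairings:

RMI = MI + m·log₂(0.75) + b·log₂(1 + 0.25m/b).

MI is in bits and includes background, b is the proportion of pixels masked in both images, and m is the proportion masked in just one. When b is zero, so is the last term.

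Confirm that the winner has small m, aligns vessels, and persists with other cluster counts and penalty strengths. Then map each spectrum into scan coordinates and measure its shortest distance to the front.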